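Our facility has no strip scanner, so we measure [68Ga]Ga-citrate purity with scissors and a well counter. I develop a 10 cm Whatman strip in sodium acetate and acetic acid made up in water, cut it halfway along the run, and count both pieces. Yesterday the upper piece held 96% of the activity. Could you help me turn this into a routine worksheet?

Base the worksheet on iTLC-SG with the same buffer. Paper can carry part of the free gallium alongside the product, inflating purity wherever you cut. On iTLC-SG, they lie near Rf 0.1 and 0.9, respectively.

The paper effect is not reported everywhere, so first cut and count eluate-only strips of each material. Accept iTLC-SG only if its upper piece reads background.

For batches, calculate 100 × upper / (upper + lower), correcting for background and decay. Add an iTLC-SG strip in acid-citrate-dextrose, whose origin piece gives the colloid share.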